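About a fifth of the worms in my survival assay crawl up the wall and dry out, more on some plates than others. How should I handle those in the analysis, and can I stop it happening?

Censor them at the last time you saw them alive, rather than counting them as deaths or deleting them. Use Kaplan-Meier curves and a log-rank test, and report losses by group and plate. A fifth is usually workable, but censoring assumes the leavers were no more or less likely to die. If losses track genotype or treatment, check whether the conclusion survives dropping the worst plates, and repeat with a barrier.

You can prevent most of it:

1. Keep food plentiful, with a central lawn well clear of the wall. Thin or contaminated lawns encourage wandering and could explain the plate differences.
2. Ring the agar edge with palmitic acid, at 10 mg/ml in ethanol, and let it dry before adding worms. Treat every group alike. This is the best fix if a drug or pathogen is driving them off.
3. Use one batch of plates, with no condensation on the walls and no agar shrinking from the edge, and shuffle their incubator positions.
4. Transfer gently onto the lawn, at about 25 to 30 worms per 6 cm plate. Check daily during early adulthood and return any still moving on the wall.

Start with about 120 worms per condition to absorb the losses. If these are males, expect much more leaving, since they search for mates, and consider liquid culture if the barrier fails.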